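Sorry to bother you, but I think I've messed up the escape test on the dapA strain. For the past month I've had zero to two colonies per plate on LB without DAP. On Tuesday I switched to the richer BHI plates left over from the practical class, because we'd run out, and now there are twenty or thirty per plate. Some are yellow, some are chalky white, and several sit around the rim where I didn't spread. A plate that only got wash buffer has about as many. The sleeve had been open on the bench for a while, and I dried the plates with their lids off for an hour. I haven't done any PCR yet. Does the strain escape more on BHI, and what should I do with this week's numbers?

This looks like contaminated plates, and it gives no evidence of more escape on BHI. The buffer-only plate has as many colonies, and the mixed colours and growth where you didn't spread point to airborne microbes from the open sleeve or drying.

Keep this week's numbers in your notebook, marked as contaminated, but exclude them from the escape estimate. Don't subtract the control count, and don't bother with PCR on these colonies. Your earlier results are unaffected.

Autoclave the leftover plates and repeat on fresh LB without DAP, using fresh buffer and drying the plates in a hood or with their lids on. Include buffer-only and unopened controls. If those stay clean and you're back to zero to two colonies, carry on as before.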